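In goats given carotid-to-jugular grafts on both sides of the neck, some animals develop narrowing of both jugular veins and brain swelling within about four weeks, and need euthanasia. The usual paired design, with a test graft on one side and a control on the other, therefore risks the whole animal. Results differ between labs, so check this in your own animals.

Narrowing develops near the graft-to-vein junction with both standard expanded polytetrafluoroethylene (ePTFE) and biodegradable polycarbonate-bis urea grafts, while sham-operated vessels are spared. The likely explanation for the brain swelling is obstructed drainage of the head. Alternatively, two shunts may harm the brain by redirecting arterial blood, so watch the animal even when its veins are open.

Run the check in the first few goats you already plan to graft.

1. Agree on neurological humane endpoints with your veterinarian.
2. Examine both jugulars by Doppler ultrasound before surgery and weekly afterward, noting narrowing and flow.
3. Look daily for head swelling, dullness, head pressing, unsteadiness, blindness or seizures. Treat any of these as an emergency.
4. After any early death, examine the brain, jugulars and graft junctions. Include that animal's grafts when reporting how many stayed open, since counting only survivors can inflate the result.

The risk isn't established for two ePTFE grafts, other materials, loop grafts, bilateral neck fistulas, sheep or pigs, so run the same check there. Do likewise for a single graft when the opposite jugular is tied off, clotted or catheterized. Paired grafts that leave the neck vessels untouched, such as limb shunts, need no redesign for this hazard. Paired neck grafts still suit non-recovery procedures, which end before this narrowing can develop.

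If both veins narrow or neurological signs appear, get urgent veterinary review, even with good graft flow. For the remaining goats, the first thing to try is one graft each, with material and side randomized and the opposite jugular preserved. This doubles the animals needed per graft and loses pairing. Its protective effect isn't established, so continue monitoring. If bilateral grafts are unavoidable, enroll n/(1 − p) goats to finish with about n, where p is the loss fraction estimated from your own animals.

If the first goats stay healthy with good drainage well beyond four weeks, keep the paired design. A few healthy goats can't rule out the risk, so keep monitoring every animal.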